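A cytometrist would naturally assume that Thetis cells, immune cells recognised by the factor RORγt, all give an RORγt signal. Yet one subset expresses very little, and in young mice many of its members fall outside that gate. They have to be gathered using other markers.

An immunologist might similarly expect any active antibody to reach 50% inhibition. Some HIV antibodies plateau lower on many strains, so the cutoff understates their range, as the full curves reveal. Both conventions fit the familiar positives and erase the faint ones.

**Exercise**

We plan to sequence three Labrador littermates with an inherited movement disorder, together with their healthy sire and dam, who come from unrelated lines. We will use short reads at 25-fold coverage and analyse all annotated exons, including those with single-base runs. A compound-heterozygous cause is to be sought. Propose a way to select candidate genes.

**Solution**

The tempting convention is to demand one variant called in the sire and the other in the dam. A parental call then corresponds to the RORγt gate or the 50% cutoff, and the underlying reads to the full inhibition curve. In human families, carriers missed beside single-base runs can cost the causal gene. Suspect the same in dogs, and gauge it by counting well-supported variants shared by the pups but called in neither parent, inside and outside repeats.

Select every gene in which all three pups share at least two rare heterozygous coding or splice-region variants. Only then consult sire and dam, to phase and prioritise. Keep pairs containing a variant called in neither, and read the parental alignments there regardless of genotype quality. Discard a pair on inheritance only when the reads contradict it, and establish segregation of the others by Sanger sequencing.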